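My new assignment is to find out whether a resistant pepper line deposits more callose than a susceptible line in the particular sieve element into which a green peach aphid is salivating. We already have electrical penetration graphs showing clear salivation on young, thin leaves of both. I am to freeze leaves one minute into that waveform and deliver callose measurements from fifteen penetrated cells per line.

Before I can compare callose, I must know which sieve element to measure, and the stylet tips are my pointer. Dousing the aphid with nitrogen would tend to tear it away, stylets included. I would then be guessing among neighbouring cells, which could blur a real difference between lines.

So I will let the leaf take the impact. With the tether anchored to a rotating leaf holder, I will turn each aphid to hang underneath and pour on top while salivation is still recording. Powdered dry ice follows immediately, then 95% ethanol for at least two days at −78.5 °C and one at −20 °C, then slow warming. I must inspect leaves without aphids too, since frozen bodies usually snap off and leave the stylets behind.

Retention will probably be only a third to a half. Fifteen cells therefore means at least 30 to 45 freezes per line, with more for dissection losses. Unidentifiable cells get scored as uncertain.

The shielding advice comes from experience on melon, so I will first check retention and tissue preservation in both pepper lines.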